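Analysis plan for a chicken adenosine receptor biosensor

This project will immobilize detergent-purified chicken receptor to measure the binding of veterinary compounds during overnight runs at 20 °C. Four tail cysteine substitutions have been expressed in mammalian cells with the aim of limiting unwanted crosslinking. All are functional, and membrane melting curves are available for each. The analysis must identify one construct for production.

Membrane melting curves arise from the receptor together with the lipids that support it. Extraction removes much of that support, so a mutant lacking palmitate can score well in membranes and fail in detergent, while a low scorer can become competitive. Evidence for such reversals is limited, and their relevance to this receptor will be tested directly.

No variant will therefore be excluded on its existing curve. All four and wild type will be purified into the biosensor detergent with identical ligand and cholesteryl hemisuccinate concentrations. The primary outcome will be A(t)/A(0), where A is background-subtracted G protein activation in aliquots chilled after heating. Heating will begin at 40 °C and be adjusted to give measurable wild-type decay. This ranking will govern selection wherever the two disagree.

Acylation will be assigned independently by tandem mass spectrometry of wild-type and mutant digests, prepared without reduction or alkylation and searched for +238.23 Da on cysteine. Mapped sites will be retained, and nondetection will be recorded as inconclusive. Production will require confirmation of activity after a night at 20 °C.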